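Does finding more of something mean that more was supplied? In yeast, an acetyl mark on new histones shows little rise at a repaired DNA break until nicotinamide is added. The drug inhibits enzymes that remove such marks, so the extra signal probably reflects longer survival.

Similarly, cultured cells can contain more uridine after treatment with dipyridamole, although this drug blocks transporters that admit it. Possibly it also stops uridine from leaking out. In each case, a treatment may raise a level simply by slowing loss.

**Worked case**

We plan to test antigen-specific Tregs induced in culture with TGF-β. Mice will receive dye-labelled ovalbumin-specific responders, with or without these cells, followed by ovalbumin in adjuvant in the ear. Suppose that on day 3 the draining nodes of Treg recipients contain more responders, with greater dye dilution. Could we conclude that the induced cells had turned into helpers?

That inference credits a larger pool to faster supply, when a narrower outlet would also enlarge it. The Tregs stand where the drugs stood, and the loss they might slow is emigration from the node. In viral encephalitis, antigen-specific Tregs appear to retain divided responders, and can give just this early picture despite suppressing proliferation. Whether induced Tregs do so after immunisation is uncertain, but functioning suppressors could be misclassified as helpers.

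To decide, read absolute responder counts and dye profiles in the node, spleen and ear together on consecutive days. Begin with days 3, 4 and 5 and three to five mice per group per day, adjusting the window with a responder-only pilot. Real help should increase numbers beyond the node too. Suppression with retention should leave fewer responders in spleen and ear, with less dilution on later days and no extra apoptosis.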